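How much activity is left in something that is supposed to have none? A plant hormone receptor, redesigned to answer to a different chemical, still responds weakly to the hormone, probably because its binding pocket keeps some affinity. At high doses, a treatment meant for the natural receptor trips both.

Likewise, genes for importing benzoate and attaching it to an essential cofactor can be impossible to clone together in bacteria, even uninduced. A trickle of expression probably ties up the scarce cofactor. In both cases, a small remainder seems to meet conditions that magnify it.

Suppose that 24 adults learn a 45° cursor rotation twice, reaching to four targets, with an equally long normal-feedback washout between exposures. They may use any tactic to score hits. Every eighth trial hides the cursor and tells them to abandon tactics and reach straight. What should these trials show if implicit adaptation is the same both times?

Expect that they may read higher early in relearning. The instruction, like the redesign or the withheld inducer, probably leaves some activity, and a promptly remembered strategy supplies the high dose. If aiming rises by 20° and 15% persists, probes gain 3° that could be mistaken for implicit savings. You can't dial down recall as you would a hormone, so remove the switching.

1. Clamp the cursor 15° off target for 80–100 cycles per exposure. Explain that it is independent of the hand and must be ignored.
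2. End each exposure with ten no-feedback cycles.
3. Wash out by reversing the clamp until median hand angle stays within 5° for six cycles, then give at least thirty normal-feedback cycles.
4. Because this feedback suppresses later adaptation, compare smaller relearning with a first-exposure group given matched normal practice.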